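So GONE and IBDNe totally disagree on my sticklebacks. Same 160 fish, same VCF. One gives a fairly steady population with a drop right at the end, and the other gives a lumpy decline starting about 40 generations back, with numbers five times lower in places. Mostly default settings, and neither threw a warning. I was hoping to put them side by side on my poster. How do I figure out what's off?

Check the genetic map first. Without one, GONE and many IBD callers assume 1 cM/Mb, while sticklebacks average roughly 3, which distorts both size and timing. Give both the same linkage map and remove the sex chromosome and inversions (in threespines, XIX and the inversions on I, XI and XXI).

Next, suspect phasing errors breaking up IBD segments. Merge gaps under 0.6 cM and rerun IBDNe with cutoffs of 2, 4 and 6 cM. Lumps that move are artefacts.

GONE's final drop often reflects structure or relatives, so check PCA and kinship, then rerun on one unrelated group with hc lowered to 0.01.

If they still disagree, show both on matching log axes over about 5 to 100 generations, and claim only what they share.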